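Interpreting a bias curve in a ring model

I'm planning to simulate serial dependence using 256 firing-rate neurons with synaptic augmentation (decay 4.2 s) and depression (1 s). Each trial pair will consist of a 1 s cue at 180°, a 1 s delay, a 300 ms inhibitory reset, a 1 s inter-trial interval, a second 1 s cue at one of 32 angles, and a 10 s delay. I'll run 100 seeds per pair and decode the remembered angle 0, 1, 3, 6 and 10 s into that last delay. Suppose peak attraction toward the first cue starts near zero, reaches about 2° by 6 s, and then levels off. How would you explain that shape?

The levelling off fits augmentation's 4.2 s decay. The first cue leaves strengthened synapses near 180°, but the second cue pins the activity bump in place, so bias starts near zero. Once that input ends, the bump drifts toward the strengthened region, with the opposing depression already largely gone.

Could time since the first trial explain the growth by itself? That time only weakens the augmentation, so growing bias requires the held memory to accumulate its pull. By 6 s, only about a quarter of the trace present at delay onset remains, and drift slows. Nothing on the ring restores the original angle, so the accumulated shift stays near 2°.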